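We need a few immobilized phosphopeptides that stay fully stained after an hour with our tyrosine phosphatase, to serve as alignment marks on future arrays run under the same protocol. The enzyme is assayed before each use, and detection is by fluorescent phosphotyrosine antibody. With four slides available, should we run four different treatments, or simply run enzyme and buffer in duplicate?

Dead enzyme would make every spot look durable, but your assay before use covers that. More interesting is that buffer leaves out the whole protein, so the comparison lumps catalysis together with anything else the protein does. Enzyme that clings to a spot could block the antibody, and someone hunting substrates would wrongly count that spot as dephosphorylated.

This may well happen on your slides, but it misleads only those who need to know why a spot faded. You want spots that stay bright. A covered peptide is as useless for alignment as a dephosphorylated one, so you would be right to reject either.

Run enzyme and buffer in duplicate. Choose strongly stained peptides whose ratio of treated to buffer signal is close to one in both pairs.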